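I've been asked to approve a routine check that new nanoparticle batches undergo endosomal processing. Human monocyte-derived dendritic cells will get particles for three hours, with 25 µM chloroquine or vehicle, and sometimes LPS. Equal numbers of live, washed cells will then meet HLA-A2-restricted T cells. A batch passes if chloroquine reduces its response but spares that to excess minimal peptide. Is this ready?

Cell death is the obvious worry, but we equalise live cells. What bothers me is certifying them as functional from one easy task, since a task needing little capacity survives losing plenty. Platelets with half their pulling force still spread normally, probably because spreading requires little motor activity.

Likewise, excess peptide probably saturates T cells despite reduced MHC-I, while scarce processed peptide doesn't. Batches could pass without using the endosomal route at all.

On thin but direct evidence, this chloroquine treatment can lower surface HLA-A2 while leaving the peptide response normal. Before signing, I'll require HLA-A2 staining against vehicle for each donor, at matching dose, time and activation. A fall makes the route undetermined. I'll also require separate route assignments with and without simultaneous LPS, including epoxomicin and MG132, because TLR4 stimulation can make presentation proteasome-dependent.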